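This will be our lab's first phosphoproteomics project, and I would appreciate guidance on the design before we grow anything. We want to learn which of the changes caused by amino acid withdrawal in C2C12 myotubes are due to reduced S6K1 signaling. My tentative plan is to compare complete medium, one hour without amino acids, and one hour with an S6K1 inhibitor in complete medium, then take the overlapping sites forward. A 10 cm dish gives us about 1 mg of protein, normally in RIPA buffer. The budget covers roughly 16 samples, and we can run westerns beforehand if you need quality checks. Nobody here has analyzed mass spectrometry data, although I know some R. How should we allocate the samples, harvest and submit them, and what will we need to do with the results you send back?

I would run four conditions in four independent differentiations: your three, plus withdrawal with inhibitor. Overlap alone is only suggestive, whereas sites that depend on S6K1 activity should also respond less to withdrawal once the kinase is inhibited.

- Pilot all four by western. Try 10 µM PF-4708671, matching DMSO, dialyzed serum and medium changes throughout. Withdrawal should lower phospho-S6K1 Thr389, phospho-S6 Ser240/244 and phospho-4E-BP1. The inhibitor should lower phospho-S6 and spare 4E-BP1 but raise Thr389, so judge it by phospho-S6.
- Harvest one dish per sample. Avoid RIPA, whose detergents interfere with the analysis. Rinse quickly in cold PBS, scrape into 0.5 mL fresh 8 M urea, 50 mM Tris pH 8 with protease and phosphatase inhibitors, sonicate and clarify. Never heat it.
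- Submit everything together. Send about 500 µg each on dry ice with a sample sheet, keeping western aliquots. Request one 16-plex TMT run with phosphopeptide enrichment and a matching total proteome. Label-free DIA is a good alternative if labeling costs too much.
- Analyze the site intensity table in limma. Keep localization probabilities above 0.75, log2 transform, normalize, and check clustering by PCA. Fit withdrawal, inhibitor, their interaction and batch, using a 5% false discovery rate.

Prioritize sites that fall with both treatments without protein changes, especially within RxRxxS/T motifs. Akt and RSK share that motif, so confirm your best hits with rapamycin and S6K1 knockdown.

The overlap could miss some S6K1 effects, because the treatments push Thr389 in opposite directions and dephosphorylated S6K1 may have non-catalytic roles. That is uncertain in myotubes, but before calling an important withdrawal-only change S6K1-independent, check that it persists after knockdown.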